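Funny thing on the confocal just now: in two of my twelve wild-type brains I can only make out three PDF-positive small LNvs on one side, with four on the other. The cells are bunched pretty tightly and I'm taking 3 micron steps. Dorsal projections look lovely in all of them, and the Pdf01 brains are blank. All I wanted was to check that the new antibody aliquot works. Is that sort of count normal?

Yes, that is normal, and your aliquot works. There are usually four PDF-positive small LNvs per side, but tightly packed cells easily merge at 3 micron steps, so counting three in two of 24 hemispheres is unremarkable. Strong dorsal projections in wild type and blank Pdf01 brains are the evidence you needed.

There is no need to repeat anything, so carry on at the same dilution. If you ever need exact counts, take steps of 1 micron or less through the cell bodies and count the unstained nuclei slice by slice.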